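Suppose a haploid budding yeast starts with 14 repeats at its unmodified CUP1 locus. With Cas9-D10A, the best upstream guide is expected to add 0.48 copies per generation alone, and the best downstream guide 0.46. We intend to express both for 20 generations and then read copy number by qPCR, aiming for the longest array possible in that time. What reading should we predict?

Begin with what qPCR reports, the culture's mean copy number. Over g generations, it gives a rate:

r = (final copies − starting copies) / g.

Adding the solo rates predicts 14 + 20 × 0.94, or about 33 copies. But each solo rate comes from cells with only one flank nicked. For a pair, we need another term:

r(A,B) = r(A) + r(B) + I(A,B).

Solo measurements do not supply I. At native CUP1 it can be negative for two strong guides, though the pair still beats either alone. In that case, expect between about 24 and 33 copies.

With a weaker partner, I can be so positive that a strong and a moderate guide run two to three times as fast as the strong pair. Swapping partners changes sequence and nick position too, so I belongs to each pair, and r(A,B) must be measured.

Therefore, in the finished strain, pair the upstream guide with the best downstream guide and with one or two weaker ones. Include solo and non-targeting controls, induce triplicates for three days, and choose the largest r(A,B).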